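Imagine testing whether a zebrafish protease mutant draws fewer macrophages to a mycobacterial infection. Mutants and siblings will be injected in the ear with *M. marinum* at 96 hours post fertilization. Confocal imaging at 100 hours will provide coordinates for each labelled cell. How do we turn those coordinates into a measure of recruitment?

A macrophage near the ear is a resident, a response to the needle, or a response to bacteria. Mock injections estimate the first two contributions, so within each genotype:

Recruitment = mean infected count − mean mock count.

This captures the response only if the counted region contains it. At this age, recruits gather around the otic vesicle. Writing I for interior cells and B for cells in a surrounding band, using I alone loses the whole excess in B.

First, therefore, map infected and mock wild types beyond the wall. If the outside excess is substantial, try:

R = mean(I + B) in infected larvae − mean(I + B) in mocks.

R is not a validated measure. Let the mapped excess define the band, fix it before comparing genotypes, and check other widths. A lower R also cannot establish infection specificity without other challenges, including uninfected tail amputation.

If the conclusion changes with width, inject at 72 hours and use I four hours later.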